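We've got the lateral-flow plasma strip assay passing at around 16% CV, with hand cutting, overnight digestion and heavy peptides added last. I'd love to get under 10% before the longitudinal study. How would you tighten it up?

I'd tackle the cutting first, normalize to total protein and move the heavy peptides earlier. Under 10% is plausible, though it depends on where the variation arises.

1. Locate the variation. Compare six replicates each of separate strip pieces, separate digests of one pooled eluate, and injections of one digest. Subtract the squared CVs between successive levels to see each step's contribution.
2. Cut with a jig, taking one long piece from about 5 to 20 mm beyond the red cell front. On glass fiber, the first 5 mm can yield nearly twice as much protein per area as the rest, so small cutting errors there matter. Devices differ, so confirm where recovery flattens using consecutive 5 mm sections.
3. If proteins rise and fall together between replicate strips, multiply each response by mean total protein across strips divided by that strip's total. Several stable proteins are an alternative reference. Keep the raw values, since this also erases real changes in total protein between people or visits.
4. Add the heavy peptides before digestion, so they track later losses and cleanup. They won't correct extraction or incomplete cleavage, so consider extended peptides if cleavage varies, or labeled protein for the closest match.
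5. Standardize digestion with one trypsin lot, master mixes, about 1:20 to 1:50 enzyme to protein, and a heated lid at 37 °C. Compare 4 and 16 hours, since some peptides decay overnight.
6. If injections alone exceed about 5%, check interference and signal, and aim for 10 to 15 points per peak.

For the study, run each participant's visits together in random order, with pooled QC strips in every batch.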